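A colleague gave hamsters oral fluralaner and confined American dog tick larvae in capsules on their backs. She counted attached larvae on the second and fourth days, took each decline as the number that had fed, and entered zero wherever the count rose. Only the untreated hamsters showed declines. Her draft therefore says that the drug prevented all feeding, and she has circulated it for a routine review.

The claim of complete control should come out, and a caveat would not rescue it. A larva can feed unseen and leave without changing either count. Meanwhile, dead larvae remain in place, and late arrivals replace those that departed. Her data support this sentence: "Treated hamsters showed no net detachment, and completed feeding was not measured."

She should repeat the work with about ten hamsters per group and 40 larvae each, caging every animal separately on wire above water. The water needs searching twice daily from infestation through day 4, and longer while live larvae are feeding. Flat and replete larvae get separate tallies.

With C and T as the mean replete counts for control and treated hamsters, efficacy is 100 × (C − T) / C. She should keep those larvae for roughly eight weeks and recalculate from the nymphs that emerge.

The revision should confirm that every control produced replete larvae and state how many treated animals did. Plasma drug measurements will help show whether survivors trace to one poorly dosed hamster.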